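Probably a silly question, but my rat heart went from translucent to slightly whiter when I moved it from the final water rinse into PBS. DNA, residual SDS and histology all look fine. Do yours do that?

Yes, slight whitening in PBS is normal for a decellularized heart, and with your DNA, residual SDS and histology all fine, there is nothing to fix.

In pure water, there is very little salt to screen the charges on the matrix, so it swells and scatters less light. PBS reverses that swelling, and the fibres draw back together, making the tissue look whiter and sometimes a little smaller. The PBS appearance is closer to how it will look in culture medium.

Carry on with your next step, with no extra detergent or washing. For short-term storage, keep it in sterile PBS with antibiotics at 4°C. If you use translucency to compare batches, photograph the hearts in the same solution after the same soaking time, so that nobody mistakes this change for incomplete decellularization.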